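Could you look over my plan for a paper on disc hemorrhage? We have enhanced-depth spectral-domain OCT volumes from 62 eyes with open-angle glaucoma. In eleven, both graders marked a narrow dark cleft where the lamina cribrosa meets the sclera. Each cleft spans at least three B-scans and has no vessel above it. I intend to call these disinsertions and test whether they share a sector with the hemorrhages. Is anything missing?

Yes, you need to know whether those clefts survive polarization-independent imaging. Conventional OCT detects only light matching its reference polarization. Birefringent sclera alters that polarization, so an intact insertion can look dark across consecutive scans, with no vessel involved.

Rescan the eleven eyes densely on an instrument with polarization-diversity detection, with reference powers balanced. From its two complex signals, reconstruct |E1 + E2|², which mimics your current images, and |E1|² + |E2|², which removes the artifact. Find each cleft in the first image so you know you have the right slice, then inspect that slice in the second. A cleft that fills in is artifactual. One that persists without shadowing supports disinsertion. Confirm on paired en face views.

If rescanning is impossible, name your device and report "suspected focal defect, birefringence artifact not excluded." Count these separately from central holes, and see whether the hemorrhage association holds when some are reclassified as intact. Most may well be real, but the evidence is too thin to supply a correction factor.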